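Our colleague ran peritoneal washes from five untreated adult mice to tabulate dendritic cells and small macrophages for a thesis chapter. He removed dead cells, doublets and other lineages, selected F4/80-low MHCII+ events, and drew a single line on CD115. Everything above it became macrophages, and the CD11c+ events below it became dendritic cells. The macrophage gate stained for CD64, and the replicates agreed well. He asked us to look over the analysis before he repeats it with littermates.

The early gates are sound, but the final line cannot establish lineage. Some of the cells above it also express CD11c, and in the resting cavity that subset combines monocyte-derived macrophages with apparent conventional dendritic cells. It relies partly on CCR2, as monocytes do, and partly on Flt3L, as dendritic cells do. Every dendritic cell hidden there is added to one column of his table and lost from the other. Agreement between replicates cannot reveal a shared gating error. CD64 offers no reassurance because it does not distinguish these cells, and switching to CD206 would leave overlap.

We recommend that the repeat proceed as follows.

1. Keep the washes cold while staining viability, CD45, CD3, CD19, Ly6G, Siglec-F, Ly6C, CD11b, F4/80, MHCII, CD11c and CD115.
2. Fix and permeabilize, then stain for RELMα, which is the essential addition. Take a tube lacking only that antibody through the same treatment to place the gate.
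3. Select live CD45+ lineage-negative singlets, leave out F4/80-high cells and Ly6C+ MHCII− monocytes, and display the F4/80-low MHCII+ cells by CD115 and CD11c.
4. Enter CD115+ CD11c− cells as macrophages whatever their RELMα level. Enter CD115− CD11c+ cells as dendritic cells, even if CD11b is absent.
5. Divide each mouse's double positives, sending RELMα+ cells to the macrophage column and RELMα− cells to the dendritic column. Do not reuse one animal's proportion for another.
6. Verify that CD115+ CD11c− cells stain for RELMα and that monocytes and CD115− dendritic cells essentially do not. Treat Ly6C+ events in the RELMα− double-positive gate as likely monocyte-derived, and list any CD115− CD11c− leftovers.

His existing files support only a range, obtained by giving all double positives first to one lineage and then to the other. The same fallback applies if the new stain is weak. The chapter should acknowledge that this division has modest experimental support and does not guarantee purity. Examining CCR2 or Flt3L dependence would test it directly.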